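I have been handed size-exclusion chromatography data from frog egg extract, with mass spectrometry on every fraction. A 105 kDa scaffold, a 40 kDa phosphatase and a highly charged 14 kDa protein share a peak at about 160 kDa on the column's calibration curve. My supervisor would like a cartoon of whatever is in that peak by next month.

The sum is tempting, but this column separates by hydrodynamic size and was calibrated with globular proteins. If the little protein is disordered, its complex might elute much earlier. Its oligomers might also reach my peak without touching the scaffold.

So I chiefly need elution volumes for the actual candidates. I'll inject each purified protein at several concentrations and check by SDS gel whether extra peaks contain just that protein. Then I'll build the pairs and trimer, verify their contents and run them cold on the same column in the same buffer. With membrane proteins, I would also need matched detergent and lipid, or standards spiked into extract.

I should inspect every fraction, especially the earlier ones. I'll also deplete the scaffold, add it back at its normal level and see which peak tracks co-immunoprecipitation. If the trimer elutes early and the small protein reaches 160 kDa alone, I'll draw it apart and mark that as inferred.

Other groups' results vary, so I need to test this on our column before drawing anything.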